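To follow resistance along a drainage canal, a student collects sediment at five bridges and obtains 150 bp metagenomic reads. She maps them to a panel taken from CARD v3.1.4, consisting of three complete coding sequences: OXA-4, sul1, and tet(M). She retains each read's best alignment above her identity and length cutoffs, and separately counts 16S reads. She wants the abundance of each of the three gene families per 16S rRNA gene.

Her panel contains just one complete sequence from each of three unrelated families, which determines how reads become counts.

Shotgun sequencing samples DNA roughly at random. A gene of length L present in C copies therefore yields about R = kCL reads, where k reflects sequencing effort. The 16S genes in that library share the same k, so division cancels it:

Copies per 16S gene = (gene reads / gene length) / (16S reads / 16S length).

This requires a gene's reads to collect under one label. That can fail against the whole of CARD v3.1.4, where OXA-33 and OXA-140 are shorter duplicates of OXA-4 and compete for its reads. One would then trace the entries to their full-length allele and confirm it by assembly.

Here, no reference is contained in another, so there is nothing to merge. Reads from close relatives gather on their family's sole representative, as she intends. She should put her best-hit counts straight into the formula, using 831 bp for the OXA-1 family, and report the three family abundances at each bridge.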